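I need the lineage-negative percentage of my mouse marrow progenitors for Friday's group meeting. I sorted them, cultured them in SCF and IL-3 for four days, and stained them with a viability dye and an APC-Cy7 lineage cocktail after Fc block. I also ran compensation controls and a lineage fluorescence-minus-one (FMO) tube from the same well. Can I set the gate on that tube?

Yes, use the FMO. It becomes misleading in older IL-3 cultures, from around two weeks, when accumulating mast cells bind antibodies nonspecifically and appear dimly lineage-positive. Those cultures need heparin and a boundary set with matched isotype controls in the full panel. Your progenitors have grown for only four days, too briefly for mast cells to build up. Compensate, select live single cells, and place the boundary at the upper edge of the FMO distribution. Apply it to the full stain and report the percentage below it as lineage-negative.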